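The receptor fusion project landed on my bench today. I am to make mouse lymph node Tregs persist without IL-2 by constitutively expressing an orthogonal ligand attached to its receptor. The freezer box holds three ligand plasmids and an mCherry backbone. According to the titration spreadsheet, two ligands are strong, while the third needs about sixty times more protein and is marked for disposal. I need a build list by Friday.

I'm keeping that third plasmid. It would be easy to argue that a tether saturates the receptor whichever ligand I use, but occupancy tells me nothing about how long the receptor survives to signal. The weak fusion could support growth while both strong ones look starved. Perhaps tight binders get their receptors degraded early, although that remains a guess.

My list is therefore three ligands by four linkers, mixing CD25-derived and glycine-serine designs long enough for the modeled gap. With only one linker, I could mistake a poor pairing for a poor ligand.

I'll withdraw IL-2 beside fed and starved controls, then stain phospho-STAT5 about 16 hours after transduction and on day three, watching mCherry-negative cells for spillover. My deciding number is the mCherry fraction on withdrawal day five over that on day one, provided Bcl-2 and dye dilution back it up.

I can't assume weakest is best, since the precedent is small. Whichever wins still needs native cytokine checks and expression confined to Tregs.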